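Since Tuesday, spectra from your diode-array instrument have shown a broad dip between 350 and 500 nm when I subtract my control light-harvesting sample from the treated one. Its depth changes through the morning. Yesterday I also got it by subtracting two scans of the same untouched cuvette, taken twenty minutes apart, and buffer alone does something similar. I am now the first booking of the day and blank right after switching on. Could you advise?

This is most likely lamp warm-up drift. You are blanking while the output is still changing, so later scans are compared with an outdated reference. Seeing it with buffer alone shows that your treatment isn't needed to produce the dip.

1. Switch on both lamps, if your model has two, and wait 45 to 60 minutes before blanking. Ask whether someone can turn them on ahead of your booking.
2. To confirm the cause, blank with the holder empty just after switching on and scan every five minutes for an hour. Then blank again and repeat for twenty minutes. If the second series stays flat to within a few thousandths of an absorbance unit, warm-up was the problem.
3. For measurements, take a fresh blank before each pair, run control and treated samples back to back, and finish with buffer to check the baseline.

If the empty instrument still drifts when warm, check the lamp hours and run the lamp intensity test, since an ageing lamp is the next suspect. Send us those results and the scans if it continues. If only the filled cuvette drifts, let the buffer reach room temperature to avoid condensation and bubbles.

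Please repeat the comparisons made since Tuesday, because the drift overlaps the carotenoid and Soret bands and cannot reliably be subtracted afterwards.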